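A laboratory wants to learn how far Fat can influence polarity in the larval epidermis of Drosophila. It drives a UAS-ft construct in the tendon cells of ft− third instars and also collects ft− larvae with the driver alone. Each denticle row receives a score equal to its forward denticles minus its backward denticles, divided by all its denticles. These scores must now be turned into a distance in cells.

Express the same construct in ds− larvae, add ds− larvae with driver alone, and credit Fat only with the shift that exceeds the one in this pair. The reason follows from what contributes to a row's score.

Let F be the score in the ft− background. Expressing the construct adds S, the effect of signalling through Dachsous, and N, any effect arising by other routes. The existing groups therefore measure F + S + N and F. Their difference is S + N. Far from the tendons, S may be zero while N is not, making the range look too long.

Without Dachsous, Fat cannot form bridges, so expressing larvae measure D + N, where D is the ds− background score. Subtracting this directly from the experiment leaves S + F − D. Since the mutants differ, D needs its own measurement. With all four groups:

S = [(F + S + N) − F] − [(D + N) − D].

Estimate S for each row, with a confidence interval across larvae, and count outward while it remains clearly in the direction of the adjacent response. The cancellation assumes that N is similar in both mutants.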